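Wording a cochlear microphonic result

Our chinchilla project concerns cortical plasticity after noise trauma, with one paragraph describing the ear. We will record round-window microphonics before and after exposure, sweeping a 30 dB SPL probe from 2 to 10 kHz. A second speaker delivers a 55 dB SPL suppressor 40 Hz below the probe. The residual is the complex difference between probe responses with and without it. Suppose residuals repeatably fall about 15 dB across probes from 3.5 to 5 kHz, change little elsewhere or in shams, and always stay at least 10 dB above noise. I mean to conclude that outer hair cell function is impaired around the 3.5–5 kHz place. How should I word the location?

The electrode records summed receptor currents, heavily weighted towards hair cells near the round window. A fall in the raw microphonic at 4 kHz would therefore say little about the 4 kHz place. Your claim rests on whether the subtraction isolates a more local population.

The residual contains only the part of the probe response that the suppressor changes. At 30 dB SPL, the probe produces a sharply peaked excitation pattern, and a moderate suppressor 40 Hz away acts on nearly the same region. Distant basal cells respond approximately linearly to both tones at these levels, so their large contribution cancels. Electrode weighting and phase cancellation around the travelling wave peak could move the effective source somewhat basally, but that limits the precision of the boundaries without undermining the word “around”.

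Could the residual fall while those cells remain healthy? Because it is a vector sum, altered interference could produce a notch. That is a poor explanation for a repeatable 15 dB loss throughout a band. Damage well basal to this region should disturb residuals at its own higher frequencies, and these change little up to 10 kHz. Electrode drift or a conductive loss would likewise be unlikely to spare both flanks, and stable shams argue against an effect of time or repeated recording.

Neural activity also reaches the round window, but its phase-locked contribution is weak at 3.5 to 5 kHz and is unlikely to account for this pattern. The residuals remain at least 10 dB above noise, so the floor is not defining the affected band. The measurement cannot separate reduced transduction from reduced amplification, but “function” covers both and makes no claim of cell loss.

Keep the location as you intended: “Residual cochlear microphonics fell by about 15 dB for 3.5–5 kHz probes, indicating impaired outer hair cell function around the 3.5–5 kHz tonotopic place.” Given the results you describe, I am reasonably confident that this wording is justified.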